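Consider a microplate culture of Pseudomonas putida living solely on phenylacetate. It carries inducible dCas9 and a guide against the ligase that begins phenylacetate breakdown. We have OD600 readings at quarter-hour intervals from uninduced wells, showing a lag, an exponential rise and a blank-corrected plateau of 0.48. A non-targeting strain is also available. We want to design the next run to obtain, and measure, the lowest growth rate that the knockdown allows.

OD sums over lineages, so the observed rate is their biomass-weighted mean. A lineage growing at rate μ gains weight as exp(μt). Induction at inoculation could therefore hand the culture to weakly repressed cells that leave lag first, whereas induction during growth acts on a population already feeding. This argument is unproven, but waiting can lower the minimum rate nearly twofold. Evidence is sparse, so run both timings.

Next, consider how long we can wait. If synthesis stops and the ligase is stable, its level after n doublings is E = E0 / 2^n. Three doublings leave one eighth, roughly the depletion to allow for, although some proteins need over six doublings.

The doublings available are log2(plateau OD / induction OD). Requiring more than three gives an induction OD below 0.48 / 8 = 0.06. Hence, induce once ln(OD) rises linearly, but before 0.06.

Finally, because E falls gradually, μ changes with time. Estimate it from short sliding fits of ln(blank-corrected OD). Compare its minimum with the pre-induction value and with induced non-targeting cells at equal density, to exclude substrate depletion.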